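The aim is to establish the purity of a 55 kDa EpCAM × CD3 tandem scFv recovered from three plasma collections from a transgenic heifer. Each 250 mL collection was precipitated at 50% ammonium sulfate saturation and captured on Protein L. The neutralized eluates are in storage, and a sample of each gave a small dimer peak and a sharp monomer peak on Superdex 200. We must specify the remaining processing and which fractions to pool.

Integrating the monomer peak would be the customary measure, but it can overstate purity. Bovine kappa chains of about 50 kDa can survive Protein L capture and share that peak, while bovine IgG and albumin–product complexes can contaminate earlier fractions. Since experience is confined to one construct, we will test every lot for all three.

Eluates will be exchanged into PBS at pH 7.2 and applied to Protein G, once a pilot confirms that the product does not bind. The resin retains IgG through its Fc, so **the flow-through will be kept**. We will report product recovery and ELISA-based IgG removal, defined as 1 − (IgG mass after / IgG mass before).

After preparative Superdex 200, about 500 ng of each fraction will be examined by silver stain on nonreducing 8% gels. A 50 kDa band moving to about 25 kDa on reduction will be scored as probable light-chain dimer. Blots will distinguish albumin from product.

Only the cleanest monomer fractions beyond the dimer shoulder will be pooled. Residual kappa chains will be reported and checked for assay interference with an antigen-negative control.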